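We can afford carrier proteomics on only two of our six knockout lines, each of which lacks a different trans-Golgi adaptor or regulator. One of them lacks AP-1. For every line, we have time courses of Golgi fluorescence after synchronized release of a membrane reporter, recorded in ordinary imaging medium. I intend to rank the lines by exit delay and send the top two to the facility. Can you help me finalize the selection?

Hold the shortlist, because that ranking could discard an important factor. After AP-1 loss, cargo can escape in apparently unsorted, microtubule-dependent tubules, leaving the decay curve normal. Whether your other knockouts do this needs testing.

Run every line and its parent in two conditions: vehicle, and 10 µM nocodazole maintained from four hours before release. Verify scattered stacks and continued parental export. Record two hours, include all stacks in a Golgi-marker mask, and check that delayed arrival is not imitating delayed departure.

Fit the falling signal to F(t) = A·exp(−t/τ) + C. Tabulate τ(knockout)/τ(parent) for both conditions over independent repeats, giving the retained fraction wherever nothing declines. A ratio that grows in nocodazole flags a likely bypass.

Before dropping any line, inspect its carriers with microtubules intact. Look for surplus tubules containing both your reporter and a cargo that normally leaves separately.

Favor lines with a reproducible defect in either condition, especially those with mixed carriers. Nocodazole is artificial, so its ratios cannot rank the factors by their share of everyday traffic.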